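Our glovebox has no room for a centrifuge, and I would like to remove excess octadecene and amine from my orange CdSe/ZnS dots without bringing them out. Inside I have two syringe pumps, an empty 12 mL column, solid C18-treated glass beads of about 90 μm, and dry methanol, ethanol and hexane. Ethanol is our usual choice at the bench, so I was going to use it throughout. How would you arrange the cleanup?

Load in methanol, and save the ethanol for a brief last wash. Your beads retain dots by becoming coated with the oil that contains them, which requires a surrounding solvent that leaves the oil undissolved. Starting with ethanol reduces that coating and produces clumps with little tendency to stick.

Try a drop of crude with beads and methanol in a vial first. After shaking, the fluorescence under a UV lamp should sit on the glass. Next, send a dye pulse through the packed column and record the volume needed to recover 99.5% of its peak area.

Prime the bed with methanol. Deliver 1 mL of crude from one pump while the other supplies methanol, at a few milliliters per minute in total. The last quarter of the bed should stay dark. If dots break through, recheck wetting and load less.

Rinse with twice your dye volume of methanol, followed by half that dye volume of ethanol to extract more oil and amine. Cut the ethanol short if the outlet glows. Finally, release the dots with hexane.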